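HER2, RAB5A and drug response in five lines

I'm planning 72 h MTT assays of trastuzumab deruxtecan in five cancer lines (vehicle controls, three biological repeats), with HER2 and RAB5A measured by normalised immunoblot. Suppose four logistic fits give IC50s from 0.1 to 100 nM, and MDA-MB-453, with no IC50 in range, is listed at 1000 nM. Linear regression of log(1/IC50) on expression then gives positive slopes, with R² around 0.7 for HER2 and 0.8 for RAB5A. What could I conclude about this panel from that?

Ordinary regression was built for measured values, and it treats each as equally trustworthy. Four of yours are measurements, but the fifth is a placeholder for "above the tested range". If MDA-MB-453's true IC50 is much higher than 1000 nM, could that overturn the trend?

Your responses already span four log units, and that line is at the resistant end wherever its true value lies. Moving it to 10,000 nM shifts one point by one log unit. If its expression is below the panel average, that steepens the positive slope. If it is above average, the slope flattens, but with fits this strong you would need, roughly, an error approaching a thousandfold or more to erase it. The substitution can readily move R², but is unlikely to change the direction.

Regression also needs enough independent points to separate predictors. With five lines, one point could easily reverse 0.7 versus 0.8, and HER2 and RAB5A may themselves vary together. Those values correspond to two-sided p values of roughly 0.08 and 0.04, so both are modest evidence.

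You can conclude that, within this panel, higher HER2 and higher RAB5A each go with greater sensitivity to trastuzumab deruxtecan, with MDA-MB-453 the least sensitive under these conditions. That is a fair descriptive result, though it doesn't establish that RAB5A predicts better, acts independently or causes the response. Report that line's IC50 as above the highest dose, disclose the stand-in, and show a rank correlation, which doesn't depend on its exact value.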